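Glance at the first meiotic division in certain Arabidopsis double mutants and you would wrongly declare their DNA breaks repaired. The chromosomes look whole, probably because broken pieces are held against their sister copies. In the second division, the sisters separate and fragments appear.

You can misread fly larvae too. When their moulting hormone pathway is broadly weakened, extra cholesterol can carry them through one moult, probably using leftover enzyme activity. Call that rescue and you blame cholesterol supply, although they then stall. In each case, something passes an easy test and gets credit for a harder one.

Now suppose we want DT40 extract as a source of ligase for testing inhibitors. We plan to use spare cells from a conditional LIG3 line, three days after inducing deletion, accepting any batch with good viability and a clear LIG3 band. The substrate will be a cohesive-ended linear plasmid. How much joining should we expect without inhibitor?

Our easy test is recognition by an antibody, and passing it doesn't guarantee catalysis. The band corresponds to the whole-looking chromosome or the first moult, and ligation to finishing the course. We may get almost no joining, leaving nothing to inhibit, because activity can collapse by days 2 to 3 while the band stays. Nobody knows why, and not every lab finds it, so test your own cells.

Won't LIG1 and LIG4 fill in? They do support repair in living cells, but plasmid joining in these extracts mainly reports LIG3. That makes it a convenient way to time depletion. Make whole-cell extracts daily after induction, and incubate 0.5 to 2 µg with 50 ng of plasmid for an hour at 25°C. Compare the joined fraction on a gel with dilutions of control extract. Count inactive batches as depleted whatever their bands show, and use active, uninduced extract for your inhibitors.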